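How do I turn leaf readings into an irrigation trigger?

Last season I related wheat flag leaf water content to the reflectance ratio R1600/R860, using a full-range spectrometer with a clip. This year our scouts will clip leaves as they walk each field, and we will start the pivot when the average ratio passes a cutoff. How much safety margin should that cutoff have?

Settle which side they clip before choosing a margin. Undersides tend to be brighter at 860 nm and darker at 1600 nm, probably because of tissue structure or composition. Your ratio therefore reads wetter underneath, which could delay watering.

Measure both sides of some well-watered and stressed leaves, and test the paired differences in each group, since the gap varies. If they differ, calibrate and scout on one agreed side. Alternatively, base the trigger on water thickness fitted with the PROSPECT model. It appears insensitive to side, which those same pairs let you verify.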